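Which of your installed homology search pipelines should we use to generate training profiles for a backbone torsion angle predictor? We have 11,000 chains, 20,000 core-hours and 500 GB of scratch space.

I'd use HHblits against UniRef30, though I can't see what is installed on your cluster, so check the module list for HH-suite3 and a shared database copy. Your budget allows about 1.8 core-hours per chain, and typical searches should need well under that.

Start with two iterations, an E-value of 0.001 and two to four threads per job. The unpacked database takes roughly 200 to 300 GB depending on the release, so delete the archive and compress your alignments. Keep the database on a local SSD or in memory if possible, because disk access often limits speed. Time 100 representative chains first, and consider a third iteration for shallow alignments. The HHM files provide 30 features per residue, and keeping the A3M files lets you derive others later.

MMseqs2 against UniRef50 or UniRef90 is better if you expect to process many more chains. Use three iterations at sensitivity 7.5, batch the queries, and skip the precomputed index to save space. Choose PSI-BLAST with three iterations and an inclusion threshold of 0.001 mainly for compatibility with an existing model. Full BFD and the fully indexed ColabFold databases won't fit your scratch space.

Use the same database release and search procedure for training and prediction, and split chains by clusters at 25 to 30% identity so that close homologs don't inflate your accuracy.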